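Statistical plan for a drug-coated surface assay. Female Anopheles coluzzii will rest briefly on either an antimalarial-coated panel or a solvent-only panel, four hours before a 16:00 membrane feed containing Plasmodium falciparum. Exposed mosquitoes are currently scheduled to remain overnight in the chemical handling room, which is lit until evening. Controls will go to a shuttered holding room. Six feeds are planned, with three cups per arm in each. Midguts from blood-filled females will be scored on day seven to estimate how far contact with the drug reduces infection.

Lighting will be standardised before data collection. Darkness spanning the meal increases oocyst prevalence and intensity, which would exaggerate efficacy against shuttered controls. The common start time and exclusion of unfed females are insufficient, since the increase occurs without a detectable change in meal size.

From 13:00, both arms will be held in identical lightproof containers. They will feed under foil and remain enclosed for about 18 hours, after which the 12:12 cycle will resume. Each room will house both arms, and container temperature and humidity will be logged. Any feed in which arm coincides with room lighting will be reported separately, because those effects cannot be disentangled.

As this lighting effect rests on one laboratory's evidence, extra solvent-only cups will be divided between darkness and normal light within one incubator at each feed.

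Prevalence will be modelled as binomial and counts as negative binomial, with drug and lighting fixed, and feed and cup random. Efficacy, 100 × (1 − treated/control), will use only equally darkened cups and will be reported beside control prevalence and intensity.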